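How can a working infection reporter miss most infected cells? For foamy virus, it responds only to the viral activator Tas, which many infected cells lack, probably because their viral genomes are silent or defective. Any marker needing a second event counts only a subset.

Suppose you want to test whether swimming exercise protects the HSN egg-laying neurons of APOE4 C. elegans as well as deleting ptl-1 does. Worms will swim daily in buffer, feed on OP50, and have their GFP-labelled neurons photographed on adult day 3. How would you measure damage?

Damage is also recognised through its consequences, and choosing one that only sometimes follows will shrink the count.

| Role | Virus | Worm |
|---|---|---|
| Event sought | Infection | Injury |
| Added demand | Tas activity | Beading or loss |
| Overlooked case | Silent infection | Unbroken, misshapen axon |

Classical degeneration can track dysfunction, but inconsistently, so relying on it could leave a real benefit undetected.

Score the proximal axon for kinks and hooks, with length as support. Though suggestive of guidance errors, these increase in adults and track dysfunction and ptl-1 rescue. Ignore soma size, which the deletion itself alters. Begin with 80–100 animals per group, sterilised with FUdR from mid-to-late L4. Tally degeneration separately, confirming loss independently of GFP, and validate both measures against internal hatching in unsterilised siblings on each exercise regime.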